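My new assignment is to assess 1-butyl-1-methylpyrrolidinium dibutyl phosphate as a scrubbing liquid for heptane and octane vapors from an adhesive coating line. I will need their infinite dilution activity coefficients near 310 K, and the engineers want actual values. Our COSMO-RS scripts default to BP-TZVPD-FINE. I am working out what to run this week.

That default could make me reject a useful scrubbing liquid. In two related diethyl phosphate salts, FINE exaggerates these alkanes' coefficients roughly tenfold, and cheap BP-SVP-AM1 does best while erring low. The ordering isn't established for my ions, and it varies between labs. I'll gather measurements for three alkanes in the most similar liquid available and predict them with those two levels and BP-TZVP, counting ion pairs throughout. The engineers get the level with the least root mean square log error, or measured values if none is close enough.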